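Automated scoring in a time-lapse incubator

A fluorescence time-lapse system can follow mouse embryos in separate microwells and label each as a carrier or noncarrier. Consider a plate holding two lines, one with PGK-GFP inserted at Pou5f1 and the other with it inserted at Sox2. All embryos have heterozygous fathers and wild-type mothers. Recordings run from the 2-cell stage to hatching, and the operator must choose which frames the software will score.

Each locus needs its own scoring window, placed after strong zygotic transcription of the host gene begins. Sharing a PGK promoter does not guarantee a shared onset. Signal is expected around the 8-cell stage at Pou5f1 but only in blastocysts at Sox2, so one early window would label Sox2 carriers as wild type. Begin with morula frames for Pou5f1 and frames near embryonic day 4.5 for Sox2. These windows rest on limited, qualitative evidence and should be confirmed by genotyping recorded embryos.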